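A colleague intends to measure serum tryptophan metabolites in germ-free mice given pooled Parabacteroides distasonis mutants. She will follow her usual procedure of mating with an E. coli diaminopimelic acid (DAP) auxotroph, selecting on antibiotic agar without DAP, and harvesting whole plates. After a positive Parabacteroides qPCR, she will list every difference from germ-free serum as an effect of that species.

The plan needs evidence that only one species reaches the mice, and her qPCR is blind to E. coli. Comparable Bilophila wadsworthia libraries made with MFDpir can yield stool containing E. coli DNA, and donor survival is suspected. If the same happened here, E. coli could contribute to her metabolite list.

She should plate the actual dose and stool from dosed mice aerobically, with and without DAP. Parabacteroides will not grow, and the donor serves as a positive control. Any colonies should be tested for a donor marker such as pir. If the dose contains donor, an extra, independent counterselection tolerated by Parabacteroides is worth attempting, followed by another purity check before gavage.

Negative results from both dose and mice would let her proceed, with the detection limit stated. A positive result would not reveal which metabolites, if any, E. coli had changed. She would then have to report a mixed exposure and reproduce the main differences with pure P. distasonis before attributing them. I recommend approving the plan once both checks are added.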